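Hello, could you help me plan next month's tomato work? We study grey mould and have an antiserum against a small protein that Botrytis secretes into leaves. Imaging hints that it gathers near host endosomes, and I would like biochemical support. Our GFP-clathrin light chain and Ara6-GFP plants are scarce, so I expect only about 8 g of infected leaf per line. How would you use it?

I would build the experiment around immunopurification from a 30,000 × g pellet. Going straight for the classic 100,000 × g small-vesicle fraction could waste your plants. Effectors can be plentiful there yet scarcely co-purify with either bait, probably because the loaded host compartments are bigger and have already sedimented.

1. Harvest densely infected tissue before it collapses, and keep every extraction and capture buffer free of detergent.
2. Remove debris from each line's homogenate, then collect sequential pellets at 30,000 × g and 100,000 × g.
3. Put the resuspended slower pellet on anti-GFP beads first. Capture the faster one separately, which costs no extra leaves.
4. Blot matching proportions of the eluates. Base future preparations on cargo yield and the cargo-to-bait ratio, regardless of how the crude pellets look.
5. Check that a secreted protein confined to the apoplast is absent, along with endoplasmic reticulum, Golgi and chloroplast markers.

I am extrapolating from qualitative evidence in another host and pathogen, so step 4 matters for tomato. Describe any positive result as association with these compartments.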